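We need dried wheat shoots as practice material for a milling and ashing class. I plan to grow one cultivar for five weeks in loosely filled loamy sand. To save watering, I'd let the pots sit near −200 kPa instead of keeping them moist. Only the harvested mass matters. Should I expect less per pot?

Your shortcut changes the rooting medium in more than one way, and linked changes make it easy to blame an outcome on the wrong one. Here the soil will harden as it dries, perhaps from 0.3 to 1 MPa, and 0.75 MPa is enough to reduce leaf length and tillering in amply watered wheat. Someone ranking cultivars this way might mistake sensitivity to impedance for sensitivity to water shortage.

That mistake requires a claim about cause, though, and you only want to know how much you'll harvest. A gram lost to hard soil is the same to your class as a gram lost to thirst. So yes, expect less. Sow some spare pots, water as planned, and weigh the dried shoots as usual.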